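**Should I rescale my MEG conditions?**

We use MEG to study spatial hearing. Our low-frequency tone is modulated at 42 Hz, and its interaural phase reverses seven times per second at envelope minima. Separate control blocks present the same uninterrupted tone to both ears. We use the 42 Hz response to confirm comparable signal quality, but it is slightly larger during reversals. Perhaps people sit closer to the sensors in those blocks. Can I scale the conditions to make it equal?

**Best answer**

Leave the data unscaled, and move the modulation to 84 Hz in future sessions if you want the envelope response as a quality check.

The response to your reversals repeats at 7 Hz but is not a sine wave. Its sixth harmonic lands on 42 Hz, however long you record. Magnetic fields add just as EEG voltages do, so a sensor measures sqrt(A² + H² + 2AH cos φ), where A is the envelope response, H is the harmonic and φ is their relative phase. Your peak could thus grow without any head movement, even though a lone phase change can suppress it. Rescaling would spread that difference to every other frequency. Near 80 Hz, the harmonics should be much weaker.

First, improve the control by interleaving trials with equally large phase jumps that are the same in both ears. Your uninterrupted tone does not match the monaural disruption.

Next, use epochs holding complete switching cycles, for which four seconds works. Average their complex spectra, and only then take magnitudes.

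Then examine the entire 7 Hz series in each condition, particularly 35 and 49 Hz. Ask whether the reversal peaks there are about as large as the excess at 42 Hz. That excess is the relevant yardstick, since a small harmonic moves the total by roughly H cos φ. Subtracting a neighbor's magnitude is not a valid correction because it ignores phase.

If the sizes are comparable, estimate envelope encoding from your controls. Judge quality using noise bins between harmonics and the proportion of rejected epochs, alongside your head position records.

Overlap would be a plausible explanation, though still unproven, since a rhythmically fluctuating envelope response also creates side peaks. The evidence for an increase comes from limited EEG work, so verify the direction at your own sensors and repeat the check at 77 and 91 Hz after changing rates.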